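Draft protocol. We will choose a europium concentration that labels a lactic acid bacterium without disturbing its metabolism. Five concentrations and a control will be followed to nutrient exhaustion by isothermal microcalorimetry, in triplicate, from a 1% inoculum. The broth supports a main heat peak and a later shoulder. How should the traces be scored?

Comments. You want one verdict on a process with several parts. Any single score can bury a large change in one part beneath others that hold still or move oppositely. Biochemists meet this when a kinase remodels the few protein complexes it binds, and the untouched majority makes the whole pool look unaltered.

The customary score, early growth rate, would blend maximal rate with nutrient saturation and omit your shoulder. If europium acts unevenly, you could choose a concentration that disturbs the cells you mean to observe.

Initial growth can look normal despite compensating parameter shifts or a strongly altered later phase, so add these steps:

1. Plot heat flow against cumulative heat, and mark off peak and shoulder as consecutive phases.
2. Fit each for maximal rate r0 and half-saturation constant Hf, an inverse measure of apparent affinity.
3. For matching phases, calculate x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control.
4. Accept concentrations only where every phase stays within replicate scatter of the control point, (0.5, 0.5).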